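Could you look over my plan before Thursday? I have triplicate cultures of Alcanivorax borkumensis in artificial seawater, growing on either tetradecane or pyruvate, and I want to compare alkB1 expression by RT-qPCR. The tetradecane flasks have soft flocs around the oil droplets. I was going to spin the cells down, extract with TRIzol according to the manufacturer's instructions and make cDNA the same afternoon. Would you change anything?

A hasty answer would treat every oil degrader as hard to open and prescribe a long enzyme digestion, giving your transcripts time to change for no benefit.

That treatment belongs to Rhodococcus and Gordonia, whose walls carry a waxy layer of mycolic acids. For them, an hour at 37 °C in 40 mg/mL lysozyme without detergent, followed by a silica column, is dependable, while steel beads or lysozyme followed by TRIzol mostly fail. Your organism, however, is Alcanivorax. It is Gram-negative, with thin peptidoglycan and no mycolic acids, and growing on tetradecane does not change that.

Go ahead with TRIzol. Harvest both sets at a comparable growth phase, taking care to collect the flocs, and remove the medium and oil. Lyse immediately, then separate the phases and precipitate as directed. Treat the RNA with DNase, check its absorbance ratios and look for sharp ribosomal bands on a gel. Include reactions without reverse transcriptase, and normalize to reference genes that are stable on both carbon sources.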